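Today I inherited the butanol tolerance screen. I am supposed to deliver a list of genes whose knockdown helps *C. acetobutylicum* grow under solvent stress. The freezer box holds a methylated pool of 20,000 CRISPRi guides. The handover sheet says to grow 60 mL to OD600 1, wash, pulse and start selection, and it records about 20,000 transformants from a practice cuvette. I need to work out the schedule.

That is one transformant per guide, so chance alone would leave out over a third of them. My gene list needs nearer a hundred per guide, which makes better cells my first job.

The biggest change will be harvesting at OD600 0.2–0.25. I will grow 320 mL to make up the biomass and resist letting it run longer. I will wash twice in cold anaerobic sucrose-phosphate buffer, finish in 1.6 mL and add DMSO to 10%. Each 590 µL portion gets at least 10 µg of DNA and a pulse at 2.0 kV, 25 µF and infinite resistance in a 4 mm cuvette, followed by four hours in warm 2×YTG.

This could buy me around three orders of magnitude, but other groups' outcomes are mixed, so I will rehearse with empty vector. I will plate dilutions and calculate colonies ÷ (µg × fraction plated). The cells supposedly survive −80°C storage, so I will test a thawed aliquot too. Since recovery produces siblings, I must also sequence the starting population before adding butanol.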